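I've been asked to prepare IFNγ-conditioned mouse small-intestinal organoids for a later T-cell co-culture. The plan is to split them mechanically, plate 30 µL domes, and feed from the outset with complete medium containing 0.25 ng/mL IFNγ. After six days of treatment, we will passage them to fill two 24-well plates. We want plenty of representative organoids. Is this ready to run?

What catches my eye is that conditioning starts on cells that have only just been wounded. Handling can briefly change what living cells withstand, so an ordinarily mild treatment becomes costly. I remember that muscle precursors form few fibres when given a transfection polymer in suspension, yet do well when treated as an attached layer, possibly because they are spared some stress.

For us, splitting supplies the wound and IFNγ the added burden. We would get fewer organoids, perhaps too few for the plates, and might blame the line or the dose.

The plan needs two changes. Even 0.25 ng/mL reduces establishment when given right after disruption, whereas it doesn't after 90 minutes. I'll therefore start in cytokine-free medium and dose at 24 hours for a comfortable margin. Separately, five days of exposure can deplete the stem cells we need for replating. I'll refresh the cytokine after two days and return to plain medium after four, before passaging.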